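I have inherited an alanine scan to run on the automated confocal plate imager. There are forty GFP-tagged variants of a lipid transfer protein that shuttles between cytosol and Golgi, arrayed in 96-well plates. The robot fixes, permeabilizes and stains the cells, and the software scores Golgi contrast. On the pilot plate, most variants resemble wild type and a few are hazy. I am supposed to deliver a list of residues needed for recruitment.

What worries me is the material the robot washes away. If soluble protein leaves, a tiny bound remnant will have excellent contrast, and a variant that has lost most of its recruitment will pass. The hazy wells don't reassure me, since equally defective variants can look different once fixed. Some might even target properly until processing strips them off. More fields would only repeat these errors, so I need the Golgi's share of total fluorescence in living cells, for all forty variants.

1. I'll bring expression close to endogenous levels and match it across wells. Each plate gets wild type, whose share may be modest, and free GFP to show what overlapping cytosol contributes.
2. I'll load 1 µM BODIPY TR ceramide complexed with BSA for 30 minutes at 37°C, wash, and chase for 30 minutes.
3. With the chamber at 37°C, I'll choose exposures that record faint cytosol without clipping the Golgi.
4. The software will segment the Golgi from the dye alone, starting at the image mean plus five standard deviations, and outline cells at the GFP channel mean. I'll review the masks, adjust, and lock the rule.
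5. After background subtraction, each cell's score will be 100 × summed Golgi GFP / summed cellular GFP. I want 20–30 cells per variant, drawn from independent transfections.
6. Then I'll run the robot and reimage those wells. Labs disagree about how processing affects localization, and this will show whether it matters for our variants.

Interesting variants go into a rescue assay with the endogenous protein inactivated, because a low score may still leave some binding and function. Membrane pelleting won't substitute, as it doesn't identify the membrane. For now, I'll mark every pilot call as unresolved.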